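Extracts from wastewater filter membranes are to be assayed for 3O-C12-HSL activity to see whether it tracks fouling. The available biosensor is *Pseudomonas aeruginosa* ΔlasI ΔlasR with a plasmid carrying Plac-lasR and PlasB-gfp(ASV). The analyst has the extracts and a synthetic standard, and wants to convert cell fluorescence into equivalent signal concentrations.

Scaling an early reading to a 1 µM standard assumes working receptor, equilibration and saturation. Each can fail.

Constant production P, opposed by decay k and growth µ, gives F = P[1 − exp(−(k + µ)t)]/(k + µ).

P requires LasR, which Plac-lasR may not detectably supply, so choose lasR-intact ΔlasI unless complementation is proven. With GFP half-lives near six hours, k is small: follow uninduced cells for six hours or longer, and expect slower clearance. Converting F requires log-spaced standards from 1 nM to at least 10 µM, a confirmed plateau and extra midpoint standards. Experience is mixed, so test your sensor.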